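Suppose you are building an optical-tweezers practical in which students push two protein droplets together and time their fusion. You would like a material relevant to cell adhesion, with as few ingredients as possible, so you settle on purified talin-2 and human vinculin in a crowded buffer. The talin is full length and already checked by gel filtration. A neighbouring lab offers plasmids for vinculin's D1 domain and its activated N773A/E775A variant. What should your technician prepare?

Have the technician put K944Q, R945Q and K1061Q into the full-length N773A/E775A plasmid, so that one protein carries all five changes. Think of vinculin as a door with two bolts. The donated variant draws back one, and the tail substitutions release the other. Your talin is itself shut, and nothing else in the tube will open it, so a half-unbolted vinculin leaves the class with nothing to trap. D1 disappoints too, most likely because sticking to talin does not tie its dimers together.

Once you have the right protein, mix it with talin-2 before diluting to pH 7.5, 50 mM KCl and 0.25% methylcellulose (4000 cP), remembering the salt in your stocks. Explore matched concentrations between 1 and 6 µM, and pick one by total droplet volume after an hour at room temperature. Give every student droplets of the same age, since they mature.

We know this behaviour only for low-salt, crowded solutions. Rehearse in your trapping chamber, checking that the spheres fuse and that a wild-type vinculin sample produces none.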